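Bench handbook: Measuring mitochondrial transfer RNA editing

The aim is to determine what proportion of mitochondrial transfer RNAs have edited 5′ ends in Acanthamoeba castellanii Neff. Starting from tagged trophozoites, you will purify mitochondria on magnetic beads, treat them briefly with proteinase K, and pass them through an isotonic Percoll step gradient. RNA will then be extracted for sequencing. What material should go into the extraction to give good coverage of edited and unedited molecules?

1. Underlay the 25% and 35% Percoll with 2 mL of 50%, keeping sucrose at 0.28 M throughout. These mitochondria band one step denser after digestion and need that support.
2. After centrifugation, find the main band before removing any liquid. Expect it at 35%/50%. Taking the standard 25%/35% fraction would leave that band and its transfer RNAs behind.
3. Do not reject the band for lying deep, since both mitochondrial membranes look intact on electron microscopy.
4. Recover about 2 mL at 35%/50% and extract your RNA from it.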